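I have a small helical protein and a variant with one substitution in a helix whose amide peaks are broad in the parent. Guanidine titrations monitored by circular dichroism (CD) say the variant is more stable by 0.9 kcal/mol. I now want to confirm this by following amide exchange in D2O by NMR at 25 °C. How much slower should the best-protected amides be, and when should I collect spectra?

Plan for very little slowing. The four- to fivefold factor from exp(ΔΔG/RT) is probably an upper limit. Broad peaks suggest that your helix is labile, and firming it up can shift a CD curve, even an apparently two-state one, without making the core open much less often.

First confirm that the helix is weakly protected in the parent. If it proves to belong to the stable core, the CD prediction may well hold.

Use one timetable for both proteins, concentrated between a quarter of the parent's core half-life and three half-lives, with a few late spectra as insurance. Aim for 5% rate precision. Begin with quick one-dimensional spectra to catch amides near the substitution, where changes may be larger, and continue with two-dimensional spectra. Match the titration conditions and check for oligomers.

Calculate PF = k_intrinsic/k_observed. Provided closing outpaces chemical exchange (EX2), the global gain is RT ln(PF_variant/PF_parent) for the slowest amides alone. If it is small, look for sharper lines and more helical shifts around the substitution. This expectation rests on limited evidence, so let your rates decide.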